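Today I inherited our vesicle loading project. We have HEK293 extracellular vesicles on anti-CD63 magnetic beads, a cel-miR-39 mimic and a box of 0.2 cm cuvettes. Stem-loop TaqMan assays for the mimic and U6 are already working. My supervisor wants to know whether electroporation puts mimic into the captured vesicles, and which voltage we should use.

Ordinarily I would add mimic directly, pulse at 1 kV/cm and trust washing and RNase A, but the beads retain enough mimic to hide loading. Harsher cleanup barely helps.

My priority is therefore to block first. I'll give the beads 25 µg/mL poly(A) RNA in half the buffer for 5 minutes at room temperature, then top up and add mimic to 10 ng/µL. With less background, I can compare 0, 200 and 600 V after an arcing check. I expect 600 V, or 3 kV/cm, to load most.

Afterwards come 45 minutes on ice in 5 mM EDTA, one wash with 200 µg/mL RNase A and 20 minutes in fresh enzyme. I'll raise each assay's amplification factor to its unpulsed-minus-pulsed Ct difference, then divide the mimic value by the U6 value.

Support for these settings is limited, so an unblocked, unpulsed tube will tell me whether carrier lowers background here. Detergent plus nuclease will test encapsulation. Blocking should clarify uptake without increasing it.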